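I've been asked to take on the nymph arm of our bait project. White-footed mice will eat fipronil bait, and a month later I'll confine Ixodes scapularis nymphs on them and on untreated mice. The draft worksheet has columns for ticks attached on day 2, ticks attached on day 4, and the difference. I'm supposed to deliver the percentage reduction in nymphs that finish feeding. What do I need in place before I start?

That difference column bothers me. With larvae on these same baited mice, it exaggerates efficacy under partial protection and can read as total control while some ticks feed to repletion. That hasn't been established for nymphs, so I need a small check before I depend on it.

I'll house a few controls and a few partly protected mice singly over water. Besides making both attachment counts, I'll retrieve replete nymphs twice a day through day 4 and until no live ones remain feeding. Then I can set each mouse's difference beside its actual catch.

Two things matter. Does the difference capture the same share of fed nymphs in both groups? Does it always stay above zero when a mouse yields a survivor?

If both answers are yes, I can use per-mouse differences as a rough index, confirming any 100% by collection. If either is no, every mouse goes over a moat, and I'll report 100 × (C − T) / C from the mean replete nymphs per control (C) and treated (T) mouse.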